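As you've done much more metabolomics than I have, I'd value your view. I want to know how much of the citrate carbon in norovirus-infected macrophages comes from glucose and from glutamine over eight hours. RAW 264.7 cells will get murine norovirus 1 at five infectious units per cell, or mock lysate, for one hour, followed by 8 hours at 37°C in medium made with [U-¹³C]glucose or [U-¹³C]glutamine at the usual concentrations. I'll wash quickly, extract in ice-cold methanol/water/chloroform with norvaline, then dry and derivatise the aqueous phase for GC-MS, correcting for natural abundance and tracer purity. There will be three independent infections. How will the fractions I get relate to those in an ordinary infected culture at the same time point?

I start by asking whether the labelled cultures behave differently from ordinary ones. The tracers replace glucose or glutamine at the usual concentrations, and carbon isotope effects are too small to matter here. Fresh medium does affect metabolism, but an ordinary infection also gets fresh medium after the inoculum is removed, so I see no meaningful mismatch.

Then I wonder about unlabelled nutrients. If the medium contains 10% undialysed serum, that adds roughly 0.5 mM glucose and 0.1 mM or less glutamine, against about 25 mM and 2 to 4 mM in typical high-glucose DMEM. Correcting for tracer purity won't remove that dilution, but it lowers each fraction by only a few percent of its value, similarly in infected and mock cells.

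My last question is whether eight hours replaces the carbon already present. Citrate turns over quickly, and the larger glutamate and aspartate pools that exchange with the cycle should turn over within roughly minutes to a few hours in such active cells. I would expect labelling to be near its plateau, with some unlabelled carbon still arriving from other amino acids, lipids, protein breakdown and bicarbonate. The two fractions therefore needn't sum to one. Incomplete extraction won't distort them, because citrate's isotopologues are recovered together.

I expect your fractions to closely match those in an ordinary infected culture at the same time point, perhaps reading slightly low. For each tracer, I'd use a fragment retaining all six citrate carbons, multiply each corrected isotopologue fraction by its number of labelled carbons, sum these and divide by six. That gives the share of citrate carbon at harvest derived from that nutrient during labelling, weighted towards recent metabolism because the pool keeps turning over.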